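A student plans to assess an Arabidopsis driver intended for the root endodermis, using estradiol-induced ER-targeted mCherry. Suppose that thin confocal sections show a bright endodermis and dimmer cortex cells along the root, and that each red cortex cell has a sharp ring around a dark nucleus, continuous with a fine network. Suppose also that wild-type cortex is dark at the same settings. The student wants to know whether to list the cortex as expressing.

**Question 1. When can red signal next to a bright layer mislead, and does that apply here?**

It misleads when neighbors show only a weak, diffuse glow in the nucleus and cytoplasm. Estradiol-induced ER-mCherry produces such a halo in Arabidopsis roots, and counting it can make a domain too broad. Movement of free mCherry is the probable explanation, though it has not been established. These cortex cells, however, have a perinuclear ring and a network, which are the marks of the ER. The halo is not ER-localized, so whatever its cause, it does not account for this pattern. The ordinary reading, that these cells express the reporter, is right.

**Question 2. How should the student score the roots?**

She should use thin sections that pass through the cortical nuclei, with the exposure set for the dimmer cells. She should compare each region with wild type at the same settings, and discard any signal that matches. Here the wild-type cortex is dark, so the signal stands above background. She then counts each cell with a clear ring or network and records its layer and position. Some nuclear signal would not disqualify a cell whose ER was clear. As with any stable reporter, she should allow for protein inherited through division when describing the timing of expression, especially close to the shared origin of the cortex and endodermis. Neither dimness nor an unexpected location is a reason to remove a cell from the count.

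**Question 3. What should she conclude, and does she first need another reporter?**

She needs no new line to answer this question. ER-targeted CFP is useful when diffuse red signal obscures an edge, but these cells already meet the standard of clear ER signal above background. She should list the cortex as expressing, note that it is weaker than the endodermis, and describe this line as active in both layers.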